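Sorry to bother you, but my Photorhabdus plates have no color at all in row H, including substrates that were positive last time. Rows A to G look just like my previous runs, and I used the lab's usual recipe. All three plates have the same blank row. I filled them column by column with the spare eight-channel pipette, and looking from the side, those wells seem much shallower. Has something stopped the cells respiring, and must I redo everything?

Your cells are almost certainly fine, and you shouldn't need to redo everything. The spare pipette most likely underfilled row H. When you fill by columns, one channel serves that entire row, which explains the shallow, blank wells on all three plates.

To find the fault, fit fresh tips, draw up 100 µL of water and compare the levels. Then weigh what the suspect channel delivers, which should be about 100 mg. Keep the pipette the same way round as before.

- If pressing that tip on individually fixes it, the tip wasn't sealing. Use well-fitting tips and seat them evenly.
- If it stays low or drips, the channel probably has a worn seal or a blockage. Label the pipette for servicing and use another.
- If all eight deliver correctly, the end tip may have drawn air from a tilted or nearly empty reservoir. Keep it level, with a couple of milliliters to spare.

Keep rows A to G, provided their volumes and controls look normal, and record row H as missing rather than negative. I wouldn't top up the old wells, because their cell age, concentration and timing would no longer be comparable.

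If you need those twelve substrates, repeat row H on three fresh plates with a checked pipette and the same recipe and reading times. Include the negative control (A1 on Biolog PM1 or PM3B) and a couple of reliable positives to link the runs. With precoated plates, you may as well fill every well and gain extra replicates. Before incubating, look across each plate from the side, so you can correct any low wells straight away.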